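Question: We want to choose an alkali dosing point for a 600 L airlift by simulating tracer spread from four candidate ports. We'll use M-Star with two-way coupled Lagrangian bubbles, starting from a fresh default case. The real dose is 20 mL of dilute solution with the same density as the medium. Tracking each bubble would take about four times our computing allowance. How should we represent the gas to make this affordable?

Best answer: A sinking plume of alkali is the usual concern, but your matched densities make a passive tracer reasonable. The delicate step is economising on the things that propel the liquid. Replace many of them with a single representative, and transport will slow unless it inherits their combined force.

You'll need bubble parcels, and M-Star has by default given each a force proportional to the square root of its count. Parcels of 50 then yield about half the proper circulation in a pilot airlift, with hardly any change in kLa to warn you. Tracer would linger near the ports, and you might reject a perfectly adequate one.

Set the third-law coupling exponent to 1 before choosing a parcel size. At your scale that brings back the velocities of individual tracking, though industrial models can become unstable with it. Merely using small parcels is a poor substitute, since ten bubbles at the default of 0.5 should still cost a third of the velocity.

Next, try 50 per parcel, which should run four to six times faster. Check velocity and holdup against individual tracking in a scaled-down vessel, and validate against your rig's measured circulation and holdup before comparing the ports.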